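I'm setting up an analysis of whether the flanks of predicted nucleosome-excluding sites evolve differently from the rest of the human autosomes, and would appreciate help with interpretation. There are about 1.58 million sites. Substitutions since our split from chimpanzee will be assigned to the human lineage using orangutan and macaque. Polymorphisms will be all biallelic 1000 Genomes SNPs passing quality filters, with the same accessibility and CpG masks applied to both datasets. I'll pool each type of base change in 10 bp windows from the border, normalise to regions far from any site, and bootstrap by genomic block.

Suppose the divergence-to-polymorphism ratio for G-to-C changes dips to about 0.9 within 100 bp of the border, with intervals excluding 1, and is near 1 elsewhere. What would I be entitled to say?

A ratio of 0.9 means about 10% fewer substitutions per polymorphism than in distant regions. A stable local difference in mutation rate affects both counts and cancels. G-to-C changes also preserve GC content, so GC-biased gene conversion has little direct influence.

Including rare variants might seem a problem, since slightly deleterious alleles add to polymorphism but seldom fix. That would bias an estimate of adaptive substitution. Here, however, it is the very signal being sought: any such excess shared with distant regions normalises away, and an additional excess near borders indicates additional constraint. Allele frequency cutoffs will affect the size of the dip without making it spurious.

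The filtering steps deserve a closer look. Outgroup assignment also discards sequence that cannot be aligned, including young repeats that may adjoin these sites. Losing an extra 10% of bases from divergence alone would produce the whole dip, so SNPs must be polarised and counted on the same alignable bases. Classifying them as G-to-C with the same outgroups largely ensures this. Uneven losses or false SNP calls would also tend to affect other types of change.

Finally, the sites are presumably predicted from the human reference, which contains the substitutions but few of the rare alleles. Border placement can therefore favour some past changes over others. This should matter most for changes that alter GC content or A/T tracts. For G-to-C changes, the effects should be smaller and of mixed sign, making a net 10% deficit less likely.

The result would support saying that G-to-C changes within 100 bp of the borders show a modest deficit of fixation relative to the distant background, consistent with weak purifying selection. A shift towards rarer derived alleles would strengthen that reading. It would not show that exactly 10% of mutations are deleterious, or that nucleosome positioning is the trait under selection.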